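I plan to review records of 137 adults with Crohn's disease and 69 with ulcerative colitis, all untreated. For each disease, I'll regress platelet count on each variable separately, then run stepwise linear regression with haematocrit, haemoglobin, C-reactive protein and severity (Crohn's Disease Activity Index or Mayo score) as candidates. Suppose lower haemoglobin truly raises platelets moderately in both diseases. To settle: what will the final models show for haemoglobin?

Haemoglobin and haematocrit measure nearly the same thing, typically correlating at roughly 0.9 or higher. Both should show negative slopes individually, but once stepwise selection admits one, the other adds almost nothing. With 137 and 69 patients, chance can decide which wins. Severity and C-reactive protein also share some of this signal, and the Crohn's index itself includes haematocrit.

Each final model will probably retain only one red-cell measure, or possibly neither in the smaller colitis group. Haemoglobin could therefore appear in one disease and vanish in the other despite an identical true effect. I should drop haematocrit, fit a prespecified model containing haemoglobin, and compare coefficients and confidence intervals.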